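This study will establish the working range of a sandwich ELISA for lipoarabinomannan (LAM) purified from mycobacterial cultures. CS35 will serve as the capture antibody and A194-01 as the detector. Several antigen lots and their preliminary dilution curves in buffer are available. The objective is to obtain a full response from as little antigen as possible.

Because esters probably conceal many terminal epitopes, testing only native LAM would understate achievable sensitivity. We will deacylate half of each lot (0.25 N NaOH, provisionally two hours at 37 °C), neutralize and desalt it, and mock-treat the remainder. Curves will be fitted against recovered carbohydrate, with native EC50 divided by deacylated EC50 as the primary outcome. We anticipate saturation at roughly eight- to tenfold lower concentration. Direct coating will be excluded because lipid loss impairs adsorption, a penalty that capture avoids. Detection limits will be estimated separately, and conclusions restricted to this pair in buffer.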